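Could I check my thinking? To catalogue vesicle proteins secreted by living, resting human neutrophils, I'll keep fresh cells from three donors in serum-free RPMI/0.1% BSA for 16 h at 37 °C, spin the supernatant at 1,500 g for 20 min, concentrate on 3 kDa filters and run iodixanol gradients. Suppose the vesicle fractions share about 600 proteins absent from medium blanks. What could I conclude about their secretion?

The blanks tell you that the proteins came from the cells, but what state will those cells be in after 16 hours? Neutrophils undergo spontaneous apoptosis quickly in culture, and without serum or survival factors I'd expect a large share, roughly half or more, to be apoptotic by then, with some already leaking.

Would your purification remove what they release? The 1,500 g spin clears cells and large apoptotic bodies, but leaves smaller blebs, granules and membrane fragments. The filter concentrates those, and many will band with secreted vesicles on iodixanol. Resting neutrophils release relatively little, so dying cells could easily dominate. Agreement between donors doesn't help, because all three cultures will be dying.

I'd collect for about one to two hours, check annexin V, membrane integrity and activation markers at harvest, and run an aged culture for comparison. As planned, you'd have 600 proteins in vesicle fractions from mixed living and dying neutrophils, and you couldn't say which were secreted by living, resting cells.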